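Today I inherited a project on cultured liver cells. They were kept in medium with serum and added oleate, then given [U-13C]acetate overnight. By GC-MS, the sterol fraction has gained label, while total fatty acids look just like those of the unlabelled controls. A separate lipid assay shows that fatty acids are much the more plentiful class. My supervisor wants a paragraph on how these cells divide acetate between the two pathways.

Most people would compare enrichments and write that acetate goes only to sterols. I was also tempted to expect more label in the bigger pool. But imported oleate can fill that pool without any synthesis, and excess enrichment is incorporated tracer carbon divided by total pool carbon. With equal incorporation, a tenfold larger pool shows a tenth of the excess, which natural 13C background may hide.

I will estimate that ratio from independent incorporation and pool figures. If it approaches the control scatter, I will feed [1-14C]acetate, which has negligible natural background, keeping the medium otherwise unchanged. After extraction, I will transesterify in methanol and sulfuric acid (40:1) at 80°C for an hour, separate methyl esters from sterols by thin-layer chromatography, and count the bands. Band dpm divided by medium dpm per nmol of total acetate gives nmol retained, which I will normalise to hours and cell number.

Dilution is only my hypothesis until I have checked it. For now, my paragraph will say that fatty acid enrichment was below detection.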